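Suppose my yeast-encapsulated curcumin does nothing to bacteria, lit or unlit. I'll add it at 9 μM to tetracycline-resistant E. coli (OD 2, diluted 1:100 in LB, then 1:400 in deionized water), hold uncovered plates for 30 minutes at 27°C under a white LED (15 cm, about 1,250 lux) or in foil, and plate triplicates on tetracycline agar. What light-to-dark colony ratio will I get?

With the curcumin preparation assumed inactive, the ratio can move only if something else treats the lit and wrapped samples differently.

The lamp is the first candidate. For a white LED, 1,250 lux is roughly 0.4 mW/cm², giving about 0.7 J/cm² over 30 minutes, only part of it blue and essentially none ultraviolet. Killing E. coli through its own porphyrins and flavins generally takes tens to hundreds of J/cm² of violet or blue light. This exposure falls far short, and it causes negligible heating.

The medium and antibiotic could also act as photosensitisers. However, riboflavin from LB is diluted 400-fold, and any tetracycline from the starting culture is diluted 40,000-fold and absorbs little of the LED's output. The tetracycline agar is encountered only after illumination. It could hinder the recovery of injured cells, but this light dose should create very little injury to reveal.

That leaves the water and the open plates. Deionized water imposes osmotic stress, but E. coli usually tolerates it for half an hour, and both groups experience it. Uncovered samples may evaporate more than those in foil, which would slightly raise the lit count. For ordinary well volumes at 27°C, the loss should be roughly a few percent, within normal plating scatter.

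The expected light-to-dark colony ratio is therefore about 1, with roughly 0.8 to 1.2 being unremarkable for well-populated triplicate plates. Both groups should contain on the order of 40,000 CFU/mL, so a further tenfold dilution with about 50 μL plated should give countable colonies.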